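An aortic clip in a pregnant rat is meant to reduce the blood supply to the uterus. The customary clip nearly stops aortic flow when placed. Tissue measurements days later suggest a gentler restriction, probably because the circulation has adapted.

Tiny fibrin clots injected into the artery feeding a rat's brain lodge in its vessels, but can be cleared within a day. Someone looking only then could conclude that none arrived. Both disturbances can be underestimated, probably because the animal keeps responding while the observer waits.

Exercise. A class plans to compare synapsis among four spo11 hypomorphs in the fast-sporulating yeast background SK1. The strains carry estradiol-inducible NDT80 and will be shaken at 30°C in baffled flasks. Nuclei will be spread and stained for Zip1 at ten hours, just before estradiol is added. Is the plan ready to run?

Solution. The only observation comes after the cells would normally have moved on, leaving time for a deficit to shrink. Weak Spo11 is the disturbance, like the clip or clots, and the hours without Ndt80 are the wait. Synapsis may be overestimated, making serious defects seem slight.

In a slow background, long, cold ndt80 arrest carries some severe alleles from rare partial synapsis to synaptonemal complex in most nuclei, probably through extra breaks. Others hardly benefit, so rankings can shift. Whether a short hold does this in SK1 is not established.

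Use strains with normal NDT80, and sample hourly from 3 to 7 hours as a first guess at peak prophase. At each strain's peak, score Zip1 in at least 100 Red1-positive nuclei. Trust the ten-hour ranking only if it agrees with this one.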